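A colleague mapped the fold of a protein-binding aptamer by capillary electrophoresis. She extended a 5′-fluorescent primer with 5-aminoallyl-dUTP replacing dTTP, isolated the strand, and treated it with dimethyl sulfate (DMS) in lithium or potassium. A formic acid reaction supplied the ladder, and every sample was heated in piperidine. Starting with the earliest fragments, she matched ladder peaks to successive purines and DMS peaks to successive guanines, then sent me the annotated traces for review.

Those annotations are likely to put protection on the wrong guanines. Aminoallyl-dU (X) is cleaved in both reactions, whichever instrument separates the fragments. Each X peak she counted as a purine pushes later labels toward the 3′ end, by one purine in the ladder or one guanine in a DMS trace.

I would ask her to relabel the ladder as A+G+X and the DMS traces as G+X. She should list every expected fragment, remembering that cleavage at residue n leaves n−1 labelled nucleotides, and anchor on a distinctive cluster because the shortest products may be missing. Peaks strong only in the ladder are A. The known sequence separates the shared peaks into G and X.

After subtracting background and normalising to total trace signal, she can calculate 1 − (potassium area / lithium area) for guanines alone.

The evidence for X cleavage is limited and qualitative, so peak height cannot identify it. If any labels remain doubtful, she should probe a thymine version and see which peaks disappear, allowing for altered migration.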